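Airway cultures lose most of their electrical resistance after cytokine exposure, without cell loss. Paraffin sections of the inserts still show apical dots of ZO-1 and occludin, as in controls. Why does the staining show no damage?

Most likely, the sections can't show the damage. A tight junction is a belt, so a vertical cut gives a dot even when it has breaks elsewhere, and a few leaks can collapse resistance. I'd consider these causes in order:

1. Focal breaks are being missed. Fix an intact insert in cold methanol for 10 minutes, stain for ZO-1 and occludin, then cut out the membrane and mount it cells toward the coverslip. Take confocal stacks and measure breaks per junction length.

2. The claudins have changed. They set ion permeability and can shift while ZO-1 and occludin stay put. If the network looks continuous, stain and blot for claudins 1, 2, 4 and 8.

3. More current is passing through the cells. IL-4 and IL-13 in particular increase anion channel activity. Test this with CFTR and TMEM16A inhibitors, ideally in an Ussing chamber.

The quickest way to separate these is to add 4 kDa FITC-dextran apically at 1 mg/mL, sample basally after two hours, and stain those same inserts as whole mounts. Include untreated and EGTA-treated controls. Increased flux supports a paracellular leak, while unchanged flux points to claudin pores or ion channels.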